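Dear colleague,

Two tubes of virus, labelled mutant and repaired control, can read exactly as intended at one gene and still differ in many other proteins. Stocks gather changes as they are purified and passaged. A trait credited to the edit may belong to those passengers, and repeating the assay simply reproduces it. Any lineage can bring more than its label declares, which leads me to your proposal.

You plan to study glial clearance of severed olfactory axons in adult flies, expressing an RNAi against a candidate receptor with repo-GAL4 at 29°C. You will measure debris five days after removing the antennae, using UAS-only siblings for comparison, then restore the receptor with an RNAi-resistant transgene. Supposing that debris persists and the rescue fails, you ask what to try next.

Your affected groups would share an ancestry that the controls lack, and restoring one gene cannot mend a defect arising elsewhere in that inheritance. The knockdown is your viral edit, and the driver chromosome may hold the passengers. You could spend months rebuilding a perfectly good rescue construct.

I can only suspect this in adults. But in prepupae at 29°C, repo-GAL4 with no effector can leave 50-70% of neuromuscular junctions undismantled at 7 h, while UAS-only controls appear almost normal. The cause is unknown and might be GAL4 itself, so sequencing, the virologist's remedy, won't suffice.

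Cross the driver to your background strain in the very first round, and injure and score those flies with the rest. If they retain debris too, move to a glial driver that clears normally by itself, and repeat the knockdown before attempting another rescue.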